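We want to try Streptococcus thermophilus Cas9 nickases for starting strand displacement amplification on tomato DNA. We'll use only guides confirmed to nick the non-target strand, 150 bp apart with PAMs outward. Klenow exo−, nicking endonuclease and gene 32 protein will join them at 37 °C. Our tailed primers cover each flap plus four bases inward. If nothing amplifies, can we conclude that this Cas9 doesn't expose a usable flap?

The different PAM requirement is what most colleagues would query, but confirmed nicking disposes of that.

Your readout demands more than an accessible starting point, since synthesis must also finish at a site held by a second protein. A protein that outstays its reaction can prevent that stretch from being copied, so successful initiation still yields no amplification.

The usual H840A nickase apparently does this to Klenow. I'd suspect yours too, although it may release DNA differently. Your returning primers would then have four bases to bind, amid duplex-weakening gene 32 protein, and you might reject an enzyme whose flaps are perfectly usable.

Give it a fair test by borrowing the standard enzyme's rule: the 3′ overhang outside the R-loop needs a predicted Tm above 50 °C independently, while the flap-binding Tm is of minor importance. As the threshold may differ for your enzyme, try overhangs of 4, 12, 18 and 25 bases on an unchanged flap segment, making sure that the longest passes 50 °C. Run each with and without Cas9. Specific, Cas9-dependent product from the longer primers would show that the flap is usable and tell you which overhang to keep.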